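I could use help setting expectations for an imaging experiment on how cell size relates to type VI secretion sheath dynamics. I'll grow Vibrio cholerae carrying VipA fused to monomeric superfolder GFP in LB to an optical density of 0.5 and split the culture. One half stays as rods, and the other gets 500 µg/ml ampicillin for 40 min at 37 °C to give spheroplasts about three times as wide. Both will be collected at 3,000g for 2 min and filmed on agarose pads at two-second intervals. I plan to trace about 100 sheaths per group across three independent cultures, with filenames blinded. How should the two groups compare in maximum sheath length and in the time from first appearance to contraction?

A type VI sheath grows from a membrane-anchored baseplate across the cytoplasm, usually until it reaches the opposite side. Cell width therefore largely sets its length, and a longer sheath takes longer to build.

Could ampicillin disable the anchor? It blocks peptidoglycan cross-linking, but both membranes, the complex spanning them, and protein synthesis remain. V. cholerae tolerates this wall loss well and stays viable, so 40 minutes of treatment should leave working machines. Your movies will also show directly whether sheaths extend and contract.

Expect clearly longer sheaths in spheroplasts, roughly two to three times the rod length, with the longest spanning the cell. As a rough guide, that means 2–3 µm against a little under 1 µm. The time from appearance to contraction should also be longer, often a minute or more against tens of seconds. It needn't scale exactly with length, because growth can slow as free subunits are used up and sheaths pause before firing. Film for several minutes to capture complete cycles.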